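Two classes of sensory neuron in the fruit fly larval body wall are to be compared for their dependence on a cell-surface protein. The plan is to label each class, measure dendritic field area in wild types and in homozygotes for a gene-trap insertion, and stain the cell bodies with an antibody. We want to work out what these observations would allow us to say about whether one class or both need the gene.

Start with what produces an area measurement. For one neuron class, let W be the wild-type mean, T the trap mean and D the mean with the gene absent. Necessity concerns W − D, but the plan measures W − T. They are related by

W − D = (W − T) + (T − D).

Finding W − T near zero leaves T − D unknown. A severe defect in the other class does not supply it, because that class has its own three values.

The missing term is known to matter for Sema6a in mouse retina. OFF starburst cells look normal in the LacZ trap, yet deletion costs them nearly half their area. Remaining gene activity is the likeliest reason, although the alleles were not compared under matched conditions. For this fly insertion, the term must be measured.

First, obtain D. Make a heritable deletion and confirm protein loss in homozygotes by western blot, with a validated antibody or tag and a positive control. RT-qPCR cannot substitute. It can detect normal transcript from the trap, but detecting none does not exclude a working fusion protein.

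Second, make the subtraction meaningful. Background, age and sampling can each shift area, so backcross the alleles into one stock, stage the larvae alike, and label and sample the same identified neurons.

Third, examine the staining. A blank image can mean absent protein, failed detection or the wrong focal plane. Cover each soma through to its dendritic side, and recheck negatives across development with a tagged allele or single-cell RNA sequencing.

Finally, compare the three means, allowing for variation between larvae. If T and D both match W, report no defect under these conditions. If they are equally reduced, use either allele. If D is smaller than T, adopt the deletion and judge necessity from W − D.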